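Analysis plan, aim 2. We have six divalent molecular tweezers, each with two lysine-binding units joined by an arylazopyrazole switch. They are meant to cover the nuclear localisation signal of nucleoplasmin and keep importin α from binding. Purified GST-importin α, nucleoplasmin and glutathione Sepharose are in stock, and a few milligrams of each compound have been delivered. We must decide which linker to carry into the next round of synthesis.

Ranking will use fluorescence anisotropy, because these tweezers can adsorb to Sepharose, making pull-downs favour whichever compound stays off the beads. We will preincubate 50 nM Cy5-labelled signal peptide with 20 µM of each tweezer, then titrate importin while holding peptide and compound constant. Compound goes first because it may not displace a tight complex. Each curve will be fitted with the quadratic binding equation. The score is apparent KD with compound divided by KD with solvent. The largest reproducible ratio wins, and compounds that the confidence intervals cannot separate will tie.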